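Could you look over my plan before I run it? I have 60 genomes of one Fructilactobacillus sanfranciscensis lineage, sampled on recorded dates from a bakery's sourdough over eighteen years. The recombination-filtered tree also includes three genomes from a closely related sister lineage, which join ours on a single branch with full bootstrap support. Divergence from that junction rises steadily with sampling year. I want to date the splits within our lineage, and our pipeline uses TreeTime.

Go ahead with TreeTime. It runs into trouble when the root is unknown and it has to choose one by root-to-tip regression, which can land on the wrong branch. Your sister lineage is a well-supported outgroup, so that choice is already made. Given the right root, TreeTime passes diagnostics about as often as BactDating, treedater or LSD.

Root on the three sister genomes, prune them while preserving your lineage's root, and run with `--keep-root` so that it stays there. Then check the fit as you normally would and report the dates with their intervals.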